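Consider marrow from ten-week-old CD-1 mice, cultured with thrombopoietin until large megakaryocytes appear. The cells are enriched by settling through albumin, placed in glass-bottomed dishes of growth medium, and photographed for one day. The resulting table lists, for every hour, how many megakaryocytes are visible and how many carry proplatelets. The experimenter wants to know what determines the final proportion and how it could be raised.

Move the cells into warm, serum-free DMEM as soon as enrichment is finished. The reason follows from what a cell must do to be counted.

First, it must mature, which takes repeated endomitotic cycles. Early arrest could curtail these, so begin with three to four days in DMEM supplemented with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin.

Second, it must extend while the camera is running. Extension happens almost exclusively in G1, usually after centrosomes cluster. Growth medium encourages cells to move on through the cycle, whereas deprivation apparently retains them in the permissive phase. The two requirements thus call for two media, separated by the albumin gradient and a gentle serum-free wash. Although marrow cells generally depend on hirudin in serum, the gain from deprivation does not require it. Thrombopoietin's contribution after enrichment is unknown, so fix its level across conditions.

Third, the cell enters a ratio, P = 100 × B / N, where B counts proplatelet-bearing megakaryocytes and N counts all megakaryocytes. Determine P hourly for 24 hours. Since loss of round cells shrinks N, follow both counts and viability. Since other protrusions inflate B, require beading and abundant tubulin.

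This reasoning suggests early checks, namely more intense cyclin D1 at three hours and more cells with pericentrin-positive centrosome clusters at four. Clustering is not a proven cause, and Ki67 positivity may increase despite arrest. It also suggests a substitute when serum is indispensable: inhibit CDK4/6 with 50 nM palbociclib, alongside a vehicle control. No advantage is established for using both treatments.

Deprivation also yields more tips of smaller size and may conceal a stimulant's action, so preserve a serum arm for morphology, stimulant or cell cycle questions.

The argument cannot guarantee a gain. Its support comes from one laboratory, with mixed results from others. Measure the effect by splitting at least three independent preparations between the media, and examine hirudin and thrombopoietin in additional serum-free dishes.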